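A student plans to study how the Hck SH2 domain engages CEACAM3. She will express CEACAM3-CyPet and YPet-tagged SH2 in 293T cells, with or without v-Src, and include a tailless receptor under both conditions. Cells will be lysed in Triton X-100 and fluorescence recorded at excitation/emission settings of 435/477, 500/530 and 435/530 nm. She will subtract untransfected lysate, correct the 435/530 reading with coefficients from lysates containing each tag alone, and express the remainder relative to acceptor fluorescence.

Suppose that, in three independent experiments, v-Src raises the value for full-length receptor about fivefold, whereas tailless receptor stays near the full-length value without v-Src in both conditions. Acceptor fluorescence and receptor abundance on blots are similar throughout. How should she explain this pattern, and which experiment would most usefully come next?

I see a signal that needs both an active kinase and the receptor's tail, which fits an SH2 domain docking on phosphorylated tyrosines. Could expression differences produce it? Similar acceptor fluorescence and receptor abundance leave little room for a fivefold artefact, and a general effect of v-Src on fluorescence should also raise the tailless value. I wouldn't translate fivefold into affinity, though, because the baseline may be close to zero.

Could another protein bridge the pair? That is possible, but CEACAM3's ITAM-like tyrosines offer an obvious docking site, making direct binding the simpler explanation.

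What limits the interpretation more is the setting. Overexpressed v-Src drives phosphorylation without receptor engagement, and complexes can form or exchange after lysis. The result therefore cannot say where or when they form during normal signalling.

I'd explain the pattern as v-Src-induced, tail-dependent association, most likely Hck SH2 binding to the phosphorylated ITAM-like motif. Next I'd measure FRET in intact cells without v-Src, stimulating with CEACAM3-binding bacteria and preferably using donor lifetime imaging. A receptor with both tail tyrosines changed to phenylalanine and an SH2 mutant lacking its phosphotyrosine-binding arginine would be the controls. I'd expect FRET at bacterial contacts that disappears with either mutant.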